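A worm biologist would naturally assume that a warm soak in detergent and protease merely loosens the animal's tough coat. But the RNA inside can fragment, probably because the worm's own enzymes keep working during the slow digestion. The yield looks normal, although the molecules are no longer those the animal carried.

Chemists studying how beetles dispose of plant defence compounds face something similar. During purification, a metabolite's amino group can spontaneously give way to a hydroxyl group, inviting a search for an enzyme to explain what happened in the glassware. In both cases, a supposedly passive handling step gives chemistry time to continue.

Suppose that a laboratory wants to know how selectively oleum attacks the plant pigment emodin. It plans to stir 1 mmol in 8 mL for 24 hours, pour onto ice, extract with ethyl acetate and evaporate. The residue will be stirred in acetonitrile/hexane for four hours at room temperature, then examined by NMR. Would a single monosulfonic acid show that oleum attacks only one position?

Between the event of interest and its measurement lie several hours in which reactive ingredients stay together. Any such interval can deplete the original species and enrich their descendants. The stir corresponds to the worm's soak, and the monosulfonic acid to the beetle's hydroxy compound. Its share will be inflated, and the oleum praised for a selectivity that arose afterwards.

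No analogy supplies the extent of the change. Oleum actually gives a mixture, whose di- and trisulfonated members shed every extra group within about three hours of this stirring, presumably through acid-catalysed hydrolysis. Essentially one monosulfonic acid remains. Thus, while the biologist must avoid the delay, the chemist can exploit it.

Record a spectrum immediately after workup, noting the time since quenching. Stir the whole crude without neutralising or rigorously drying it, and sample both layers and any solid at one and three hours against an internal standard. When the polysulfonated signals have gone, purify on silica with 10:1 ethyl acetate/ethanol.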